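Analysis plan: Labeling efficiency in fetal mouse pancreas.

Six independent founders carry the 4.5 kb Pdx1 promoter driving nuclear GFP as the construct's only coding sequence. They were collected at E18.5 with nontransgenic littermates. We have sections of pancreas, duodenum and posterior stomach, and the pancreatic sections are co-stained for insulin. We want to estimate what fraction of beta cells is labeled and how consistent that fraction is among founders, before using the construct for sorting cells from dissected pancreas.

Scope: We considered whether the cargo could enlarge the promoter's territory. That can happen when a growth signal sustains progenitors that would otherwise express the promoter only briefly. With FGF10 behind Pdx1, faint early lung activity apparently becomes lasting in this way, and about half of founders have malformed lungs. Such work requires sampling all lobes, because just one may be involved.

Our construct encodes only nuclear GFP, which is not secreted and supplies no progenitor-maintaining signal. We will therefore analyze the published domain using the tissues already collected.

Procedure:

1. We will image all specimens with identical settings and set the GFP threshold for each organ from matching nontransgenic tissue.
2. We will select regularly spaced pancreatic sections from a random starting point, covering both head and tail.
3. A scorer unaware of founder identity will mark insulin-positive cells before viewing the GFP channel.
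4. For each founder, labeling efficiency will equal the number of cells positive for both GFP and insulin divided by the number positive for insulin.
5. We will also calculate the fraction of GFP-positive cells that lack insulin, since these would reduce the purity of a sort.
6. We will record duodenal and stomach labeling descriptively, as a check on the expected pattern.
7. We will report all six founder values with their mean and range. Sections from one animal will not count as independent replicates.

Interpretation: A pattern shared by independent founders will be attributed to the construct. An isolated departure will be treated provisionally as an effect of integration site, copy number or mosaicism. Conclusions will cover only the organs and stage examined, and we will make no claim that other tissues are negative. That scope is enough to decide whether the construct merits a sorting trial.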